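When does one peak mean one thing? Two items in my reading make me cautious.

In capillary electrophoresis, conditions that separate free mRNA from lipid nanoparticles leave free plasmid DNA migrating with the particles. With no separate peak, an analyst may declare all the DNA encapsulated, or may integrate the merged peak and overstate free DNA.

On brain western blots, secreted and full-length amyloid precursor protein run almost together, and an antibody to their common domain detects both. The secreted form gets credit for the sum. Both errors come from letting travel speed establish identity.

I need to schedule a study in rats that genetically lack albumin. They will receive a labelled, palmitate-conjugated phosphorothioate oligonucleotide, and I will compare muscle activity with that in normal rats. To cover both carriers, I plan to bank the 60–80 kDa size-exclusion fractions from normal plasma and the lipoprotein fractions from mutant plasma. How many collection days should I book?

My collection scheme assumes that a size window holds a single carrier. If it holds several, removing one may leave the window occupied. Albumin is my secreted protein, and any equally sized binder is the unnoticed companion. I could discard most of the mutants' bound drug and misattribute their muscle activity to lipoprotein delivery.

In albumin-knockout mice, such a conjugate stays at 60–80 kDa, plausibly on histidine-rich glycoprotein, which binds the oligonucleotide itself. For rats this is only a suspicion. New running conditions rescue the plasmid assay, but I cannot count on a better sizing column to split proteins so alike.

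Before booking, I will profile spiked plasma from both strains and keep every fraction. I will rank rat carriers, backbone binders included, by measured concentration divided by Kd, then test the leader by depletion and add-back. The schedule must allow for collecting 60–80 kDa fractions from both strains.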